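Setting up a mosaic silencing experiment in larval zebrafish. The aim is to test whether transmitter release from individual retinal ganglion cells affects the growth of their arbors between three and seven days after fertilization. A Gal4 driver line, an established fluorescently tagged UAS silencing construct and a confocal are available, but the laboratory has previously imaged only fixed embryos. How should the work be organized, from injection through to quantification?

Inject the UAS plasmid into Gal4 embryos, select larvae with one labeled axon in a tectum, and image that same arbor at 3, 5 and 7 days. Use siblings injected with a matching UAS fluorophore as controls, and practice on these first, since recovering healthy larvae is the main new skill. Check that animal approval covers work beyond day 5.

Inject about 1 nl at the one-cell stage, starting at 10 to 25 ng/µl DNA, plus 25 ng/µl transposase mRNA if the construct has Tol2 arms. Begin with 150 to 200 embryos per group, because only a minority will have isolated arbors. If the tag outlines thin branches poorly, coexpress a membrane fluorophore in both groups. Raise at 28.5 °C on a normal light cycle. Nacre fish are preferable, but 0.003% PTU from 24 hours works if used in both groups, although it can affect eye development.

Screen on day 3, anesthetize in 0.016 to 0.02% tricaine, and mount in 1 to 1.5% low-melting agarose, cooled until barely warm, with the top of the head facing the objective. Use a long-working-distance 20x to 40x water lens, 1 µm steps and minimal laser power. Free each larva promptly, house it in its own numbered well, and feed from day 5. If repeated mounting harms survival, image separate cohorts at each age.

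Trace blind in three dimensions with SNT in Fiji, measuring total length from the first branch point, tip number and arbor territory. Aim initially for 15 to 20 larvae per group across at least three clutches, allowing extra for losses. Test the interaction of treatment and age in a mixed model that accounts for larva and clutch. For branch turnover, add short sessions with stacks every ten minutes.

Finally, confirm silencing by expressing the construct broadly in ganglion cells and testing visual responses. Tracing single arbors in that background also helps distinguish a need for release itself from competition with active neighbors.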